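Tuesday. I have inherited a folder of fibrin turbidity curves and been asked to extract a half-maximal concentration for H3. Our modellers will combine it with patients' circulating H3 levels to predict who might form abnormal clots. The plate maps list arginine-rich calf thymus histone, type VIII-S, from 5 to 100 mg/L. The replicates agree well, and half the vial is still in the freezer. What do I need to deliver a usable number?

I need fresh curves made with recombinant H3. This powder probably holds mostly H4 and H2 variants, so the model would assign their activity to a minor ingredient. Even rescaling by the true H3 share would not tell me which protein acted. I will file the existing fit in mg/L under "mixed core histones", with the lot number. Since only one laboratory's work supports my expectation, I will send the leftovers for LC-MS/MS and quantitative immunoblotting. I cannot infer the contents from the curves, because this fraction's effect on turbidity is too variable.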